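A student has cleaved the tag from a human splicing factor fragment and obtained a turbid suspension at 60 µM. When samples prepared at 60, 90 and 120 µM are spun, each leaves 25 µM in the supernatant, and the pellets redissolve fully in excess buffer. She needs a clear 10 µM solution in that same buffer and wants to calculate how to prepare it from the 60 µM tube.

At equilibrium, droplets hold whatever exceeds the saturation concentration, S. For total concentration C and dilution factor D, the soluble fraction is therefore approximately min(1, DS/C). When S is submicromolar, as for yeast Edc3 and Pat1, modest dilution recovers little. Those condensates also resist salt and glycerol, and need arginine, ideally before ageing raises the dose.

Here the constant supernatant gives S = 25 µM, and condensation is reversible, so any D above 60/25 = 2.4 suffices. Mix one volume of suspension with five of buffer, let it clear, spin, and confirm 10 µM.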